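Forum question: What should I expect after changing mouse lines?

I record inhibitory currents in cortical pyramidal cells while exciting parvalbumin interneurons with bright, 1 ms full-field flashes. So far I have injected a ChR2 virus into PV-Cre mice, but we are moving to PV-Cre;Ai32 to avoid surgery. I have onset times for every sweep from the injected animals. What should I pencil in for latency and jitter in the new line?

Best answer: Pencil in a possibly longer latency and the same low jitter. Reporter expression is probably weaker, so axons reach threshold later, but a strong flash should still fire them reliably. Scaling jitter up with latency would overestimate it, because a repeated delay leaves the standard deviation unchanged: SD(L + c) = SD(L). The evidence comes from another pathway, so run a pilot with matched light. Calculate each cell's mean onset and standard deviation from single sweeps, and compare those measures separately. Dim flashes or sparse inputs could behave differently.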